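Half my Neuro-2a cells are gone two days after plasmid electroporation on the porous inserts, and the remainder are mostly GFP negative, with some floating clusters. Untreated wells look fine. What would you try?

My best bet is that the pulse is too harsh, so I'd lower the voltage first. The floating clusters may still be alive, though, because Neuro-2a detach easily. Check them for GFP and with trypan blue before discarding them.

These are the causes I'd consider, in order:

1. Excessive pulsing kills the best-permeabilised cells and leaves negative survivors. Try about 60% and 80% of your present voltage, keeping the other settings fixed.
2. Too much DNA, endotoxin or a toxic construct also removes the transfected cells selectively. Use an endotoxin-free prep of a plain GFP plasmid at your usual concentration and at a quarter of it.
3. Handling may be stripping the cells. Coat with poly-D-lysine or laminin, seed an even layer the day before, keep time in buffer to a few minutes, and return them gently to warm medium.

Run one plate with unpulsed inserts taken through all the handling, pulse without DNA, pulse with plain GFP, and pulse with your plasmid. Look at 4 and 24 hours. Loss without pulsing implicates handling or buffer, loss without DNA implicates the pulse, and loss only with DNA points to the dose, prep or construct.

If survival recovers but GFP stays low, check polarity, since the electrode on the DNA side should be negative. If you spin cells onto polycarbonate and pulse within minutes, they may not be sealing over the pores, so let them attach overnight or test an alumina-coated membrane, though its benefit for Neuro-2a is uncertain. Should that fail, Neuro-2a generally transfect well with lipid reagents.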